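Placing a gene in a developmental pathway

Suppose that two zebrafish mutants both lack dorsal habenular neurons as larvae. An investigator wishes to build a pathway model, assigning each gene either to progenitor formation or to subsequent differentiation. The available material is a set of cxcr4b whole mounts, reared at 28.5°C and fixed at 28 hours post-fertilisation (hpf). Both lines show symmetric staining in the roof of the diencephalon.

Assign neither gene until you have scored cxcr4b at about 36 hpf, outside the outlined pineal, and habenular brn3a at 48 hpf. The symmetric signal at 28 hpf belongs chiefly to pineal projection neurons and can survive complete loss of habenular progenitors. Relying on it could place an early gene too late in the pathway. Because these ages are approximate, verify that essentially all stage-matched siblings show habenular expression. Absence of both markers supports a role at the progenitor stage, whereas normal cxcr4b with diminished brn3a points to a later role.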